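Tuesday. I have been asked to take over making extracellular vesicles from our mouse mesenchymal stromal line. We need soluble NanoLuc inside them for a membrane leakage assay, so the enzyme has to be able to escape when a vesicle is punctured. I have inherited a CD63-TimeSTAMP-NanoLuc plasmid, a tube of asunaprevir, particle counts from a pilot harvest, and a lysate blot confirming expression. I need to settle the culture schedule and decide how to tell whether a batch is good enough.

The natural schedule is to inhibit the NS3 linker during loading and wash the inhibitor away afterward, but that would probably leave nearly all my luciferase tethered. Vesicles made in asunaprevir stay essentially uncut, and a few days on the bench or in the incubator do not rescue them. Nobody has established why. Worse, tethered enzyme should still glow, so total luminescence would hide the failure.

My main decision, then, is to leave the drug out from transfection to the end of purification. I needn't fear early cutting too much, because the linker seems slow enough for some fusion to reach vesicles first. I'll collect at roughly 48 hours. One side flask gets 3 µM asunaprevir to mark the intact fusion, and another gets NanoLuc with no anchor. Pulses or smaller doses would be guesswork unless I showed that they beat no drug.

After purification, everything goes into the assay or the freezer. If too little is cleaved, I'll change the culture conditions and start again.

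I'll blot lysates beside vesicle lanes matched for particle count. I can record free/(free + fusion), but free NanoLuc per particle decides which preparation wins. I also need a protease digest with and without detergent to show that the enzyme is enclosed.

What I know comes from Cre in HEK293-derived cells and is only roughly quantitative. Mouse cells and luciferase might differ, so I'll compare a time-zero aliquot with one kept for 24 hours at 37 °C.

Meanwhile, I'll clone a version with the Synechocystis DnaB mini-intein, using C1A to prevent N-terminal cutting and S155D for better release. It may give me more soluble enzyme.

If anyone later wants delivery into cells, that needs its own functional test at 48 hours, with a fusogen-bearing positive control and chloroquine titrated around 50 µM while I watch viability.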